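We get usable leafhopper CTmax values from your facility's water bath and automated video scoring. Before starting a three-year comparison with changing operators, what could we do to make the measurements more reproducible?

The most useful step is to build a reference set of about 30 videos, scored by two people against a written endpoint definition. Use it to train each operator and check any software change. Freeze the software version and detection settings, and hand-score a blinded 10% of new animals.

Lock the camera position, focus, exposure and lighting too, since these determine which movements get detected. Include an empty vial and a dead leafhopper in each run to reveal false movement. Base the noise threshold you freeze on full ramps, since one from constant-temperature assays may let bubbles count as movement after coma and inflate CTmax.

Log temperature inside a dummy vial, and check that probe quarterly against a certified thermometer near your usual CTmax. Keep your present starting temperature, ramp rate, vials and water level, and record the ramp actually achieved.

Standardise age, host plant, acclimation, time off food and time of day, and record sex. Randomise comparison groups within runs. If you have a colony, add four or five reference animals each time, remembering that colonies can drift too.

Put all this on a one-page checklist with photographs and exclusion rules, and archive raw videos with their temperature logs. At each handover, have both operators test halves of one batch over at least three runs each, investigating consistent offsets above roughly 0.3 °C. Without that overlap, a new operator can look just like a year effect.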